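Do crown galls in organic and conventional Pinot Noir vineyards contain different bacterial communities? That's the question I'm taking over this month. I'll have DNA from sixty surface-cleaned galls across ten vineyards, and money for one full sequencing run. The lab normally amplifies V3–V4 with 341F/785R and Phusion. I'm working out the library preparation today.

First I must order a different reverse primer, with one 3′-terminal mismatch to grapevine chloroplast and one phosphorothioate bond between its last two bases. With ordinary 785R, my only run would be almost entirely host. The mismatch cuts gall chloroplast reads to nearly nothing, though mitochondria keep amplifying.

The bond is there because Phusion edits mismatched ends. It blocks that editing on other templates, so it's a sensible precaution, though unconfirmed for chloroplast. The grapevine design apparently manages without it in proofreading NEBNext, for reasons still unsettled.

I'll screen against SILVA, allowing up to five mismatches but none in the final five bases. I expect to lose Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes, which aren't my targets.

Since success varies from lab to lab, I'll buy a little space on a colleague's run for three extracts and a blank, amplified identically with each pair. If chloroplast lingers, I'll recheck mismatch, bond and enzyme, then try a C3-spacer blocker. If it's nearly gone, I'll proceed, setting depth by the poorest bacterial fraction.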